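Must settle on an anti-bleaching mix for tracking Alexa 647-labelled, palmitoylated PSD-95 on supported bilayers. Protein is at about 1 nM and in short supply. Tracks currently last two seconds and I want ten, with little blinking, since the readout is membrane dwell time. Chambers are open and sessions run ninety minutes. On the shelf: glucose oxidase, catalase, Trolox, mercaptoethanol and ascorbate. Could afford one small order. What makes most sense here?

Spend the order on pyranose oxidase and use it with your catalase and Trolox. Glucose oxidase keeps making gluconic acid in an open chamber, and the pH drift over ninety minutes could change membrane binding. Pyranose oxidase largely avoids that.

Start with 3 U/mL pyranose oxidase, about 100 U/mL catalase, 0.8% glucose and 2 mM Trolox in your usual buffer at pH 7.4. Dissolve the Trolox the day before and let it age in air, since suppressing blinking needs a little of its quinone, then recheck the pH. Add the enzymes five to ten minutes before imaging. Leave out mercaptoethanol, which makes Alexa 647 blink and can cleave the palmitoyl thioesters. You shouldn't need ascorbate.

Oxygen will keep entering, so cover the chamber with a greased coverslip if you can. If it must stay open, use a deep, narrow well, avoid stirring, and raise the oxidase towards 10 U/mL if protection fades. PCA/PCD is a reasonable alternative, but means buying two reagents. If the order falls through, glucose oxidase is workable in a sealed chamber with 50 mM HEPES and a pH check at the end.

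Your two-second tracks may also reflect real dissociation or tracking losses. Halve the laser power at a fixed frame rate: longer tracks implicate bleaching. Short exposures with dark gaps, say 20 to 30 ms every 100 ms, will stretch the photon budget if you can still link the molecules reliably. Allow gaps of one or two frames in tracking.

To save PSD-95, optimise on Alexa 647 streptavidin bound to a sparsely biotinylated bilayer, testing at the start and after ninety minutes. Aim for a bleaching lifetime of at least 30 to 50 seconds to measure ten-second dwells, and subtract this control's loss rate from your apparent off-rate.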